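Minutes after enzyme enters a simulated digestion of a medium-chain lipid drug formulation, aqueous drug can plunge, possibly because early digestion products overwhelm the medium's solubilising capacity. It then partly recovers, so the final sample disguises the fall. Analysts therefore sample just before adding enzyme and five minutes afterwards. More generally, a short-lived extreme can lie right beside an intervention and leave little trace at the end.

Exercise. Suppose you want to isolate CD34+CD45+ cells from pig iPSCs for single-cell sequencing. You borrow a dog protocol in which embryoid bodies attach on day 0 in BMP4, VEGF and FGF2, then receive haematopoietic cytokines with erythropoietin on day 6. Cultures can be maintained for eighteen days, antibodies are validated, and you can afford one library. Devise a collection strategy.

Solution. The medium change is the tempting place to start the clock, like the enzyme addition, and progenitor number is the quantity that may swing and return. Collecting a week later could spend your only library on differentiated descendants. The resemblance is one of timing alone. Also, the drug's fall follows the enzyme, whereas progenitors may be emerging before the new medium arrives, so sampling must begin ahead of it.

In dog cultures, apparently primitive double-positive cells are most evident on days 6–7 and can vanish by day 9, while floating cells go on increasing. The reason is unknown, and the same window in pigs is only a suspicion. Test it with daily staining on days 5–9, examining floating and adherent cells separately and continuing if numbers have not peaked. Multiply viable cells per well by the double-positive fraction. Pencil in day 7, but make the library on the day that this pilot identifies.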